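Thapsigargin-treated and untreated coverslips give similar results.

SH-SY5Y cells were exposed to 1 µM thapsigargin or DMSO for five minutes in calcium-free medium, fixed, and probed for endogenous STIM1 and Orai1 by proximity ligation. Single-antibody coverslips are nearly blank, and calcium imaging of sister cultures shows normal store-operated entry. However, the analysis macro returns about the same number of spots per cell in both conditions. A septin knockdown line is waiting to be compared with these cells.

The assay may have worked. Association can increase with no gain in spot number, because store depletion sometimes enlarges the spots instead. One untested explanation is that new pairs form too close together to be resolved. Other laboratories obtain clear increases in count, and the cause of the difference is unknown, so establish which pattern your cultures follow.

The main remedy is to measure count, area and intensity in the DMSO and thapsigargin controls over independent runs. Select the measure that separates them most reliably, and fix that choice before scoring the knockdown. Use these settings as working defaults.

1. Verify that the coverslips shared a staining batch and amplification time. Unequal amplification can itself alter spot size.
2. Use confocal images with no saturation and several pixels spanning the smallest spot. Keep one rule for planes or projections, noting that projections can join separate spots.
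3. Trace each cell from an independent channel and remove background.
4. Derive a single threshold for each run from the single-antibody coverslips. Confirm that it keeps the DMSO spots, and disable per-image automatic thresholding.
5. Replace any maxima-only detection with Fiji's Analyze Particles. Set a lower size limit against noise, leave the upper limit open, allow all circularities and turn watershed off.
6. Record each cell's count, integrated intensity and total positive area. Mean spot area, in µm², equals total positive area divided by count and is undefined when the count is zero.
7. With the readout chosen, determine the difference between thapsigargin and DMSO within each line. Compare these differences between lines across runs, using your pilot to estimate the effect size.

A credible size response is accompanied by higher intensity, persists through small threshold adjustments and is consistent with calcium entry. It indicates relative proximity rather than a number of complexes. If no measure separates the controls, review the treatment and antibodies before interpreting the knockdown.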